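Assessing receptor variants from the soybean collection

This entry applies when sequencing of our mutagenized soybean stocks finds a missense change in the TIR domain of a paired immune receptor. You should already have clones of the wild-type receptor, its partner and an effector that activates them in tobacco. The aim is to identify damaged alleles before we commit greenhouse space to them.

1. Test every substitution in an autoactive TIR fragment as well as in the complete receptor, because an overexpressed pair can cause death despite faulty TIR signaling. Establish first that the wild-type fragment reliably kills tissue and spans the substituted site. Otherwise the fragment test cannot be used.

2. Infiltrate fragments without partner or effector, so that death reflects the domain's own activity. Include wild-type fragment and GFP patches on each leaf, since leaves vary. Score after about three days.

3. Infiltrate complete receptors with partner plus effector, and separately with an autoactive partner if available, to test the assembled complex.

4. Blot both formats before collapse, because low abundance can mimic defective signaling.

5. Record impairment when either format repeatedly shows reduced death at normal protein levels. A pass in one format cannot clear an allele.

6. Check conflicting calls in soybean, and include a neutral variant where possible. This procedure has narrow support from an Arabidopsis receptor, and fragments may be sensitive to changes that plants tolerate.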